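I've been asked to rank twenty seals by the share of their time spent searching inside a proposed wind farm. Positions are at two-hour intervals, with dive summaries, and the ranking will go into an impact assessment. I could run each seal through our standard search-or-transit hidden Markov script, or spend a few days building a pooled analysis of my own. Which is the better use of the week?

The script decides what shape behaviour has before seeing any. If that shape is wrong, the fit has to put the discrepancy into whatever it may adjust. I remember this from worm tracking: insist on bell-curve variation, and the model explains each freak frame as a change of behaviour, chopping long bouts into scraps.

Here the imposed shape is a single kind of search. Seals can work tightly within a patch and loosely around it, and some of the loose movement gets booked as transit. The loss differs among animals, so a wide searcher could sink in my ranking despite using the site heavily. Separate fits still allow each seal only one scale, and make the labels harder to compare.

So I'll build the pooled analysis, and compare two movement states against three: focused search, broad search and transit. Non-diving and unreliable intervals get their own known states, and each model gets about 25 random starts. BIC tends to reward extra states, so I'll judge from the maps, keeping the third if transit is left fast and directed. Then I'll tabulate focused, broad and total search within the site, and see which seals change rank.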